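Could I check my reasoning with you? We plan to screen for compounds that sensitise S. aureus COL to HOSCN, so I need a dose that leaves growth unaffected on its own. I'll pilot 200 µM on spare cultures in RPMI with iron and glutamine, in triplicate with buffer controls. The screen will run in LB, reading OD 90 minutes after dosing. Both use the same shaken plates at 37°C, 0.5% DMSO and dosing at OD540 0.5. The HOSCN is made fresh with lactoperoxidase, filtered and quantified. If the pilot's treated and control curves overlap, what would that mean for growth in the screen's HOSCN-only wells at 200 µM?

Overlapping curves could mean that COL tolerates 200 µM HOSCN, or that the cells in RPMI received much less exposure than that number suggests. Only the first would carry over, so it matters what differs between your two experiments.

Temperature, shaking, DMSO and dosing density are matched, so I would set those aside. An inactive preparation is also unlikely, since you make it fresh and quantify it, and removing the enzyme stops further generation. That establishes what goes into the well, though it says little about what happens afterwards.

The medium could consume the oxidant. HOSCN reacts mainly with thiols, but standard RPMI contains only about 3 µM glutathione and supplies cysteine as its disulfide, so direct scavenging should remove little of your dose. Slower decomposition in the supplemented medium is harder to predict. LB has an undefined reducing capacity and might protect the cells, but its richness alone does not make RPMI the tougher test.

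Acidity could push the other way. HOSCN has a pKa near 5, and the uncharged acid crosses membranes much more readily than its anion. Bicarbonate-buffered RPMI shaken in air can drift towards pH 8, while LB starts near 7, so the same dose could supply several times more permeant acid in your screen. Growth also tends to be slower in RPMI, and if the controls gain little density after dosing, a temporary arrest will barely separate the curves. That same pause in rapidly dividing LB cultures could dominate a reading at 90 minutes.

I am therefore fairly sure that overlap would leave growth in your HOSCN-only wells unresolved. Inhibition there is a real risk, although I cannot say it will happen. Move the pilot into the LB you will screen with, testing a short series such as 50, 100, 200 and 400 µM against buffer, and take the highest dose that still tracks the control through 90 minutes.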